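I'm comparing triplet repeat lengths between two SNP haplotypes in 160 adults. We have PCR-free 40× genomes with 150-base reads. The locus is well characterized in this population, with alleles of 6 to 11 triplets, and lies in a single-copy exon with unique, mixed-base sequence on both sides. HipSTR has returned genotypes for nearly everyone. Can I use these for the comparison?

Yes. Short-read sizing becomes unreliable when longer alleles and repetitive surroundings, such as an Alu, leave few reads anchored across the repeat. That calls for long-read amplicons from everyone. Your alleles are at most 33 bases and have unique flanks. Allowing ten anchoring bases per side, even the longest should get about 20 × (150 − 33 − 20)/150, or 13, spanning reads. Apply the usual quality and stutter filters, view a few alignments, phase the calls with your SNPs, and compare the two length distributions.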